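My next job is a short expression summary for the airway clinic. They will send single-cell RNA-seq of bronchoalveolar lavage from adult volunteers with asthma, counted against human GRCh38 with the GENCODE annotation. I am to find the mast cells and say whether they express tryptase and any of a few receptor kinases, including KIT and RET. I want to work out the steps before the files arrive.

Seeing RET and tryptase in one request reminds me of horse lavage. There, under at least one EquCab3.0 annotation, the gene labelled RET is a top mast cell marker and is likely to be a tryptase under the wrong name. With a horse matrix, I would inspect the encoded protein before saying anything about either gene.

These cells are human, though, and the counts come from GRCh38 with GENCODE. In that annotation RET is the receptor kinase, and TPSAB1 and TPSB2 have their own curated entries. No horse gene model or orthologue table enters the job, so I have no reason to add a protein alignment.

First, I will record the annotation release and filter the cells on detected genes, total counts and mitochondrial fraction, then remove likely doublets.

Second, I will normalise and cluster the data, and identify mast cells by MS4A2 and FCER1A, with CPA3 as support. Mast cells are usually scarce in lavage, so I will note how many each volunteer contributes.

Third, I will rank the cluster's markers by log2 fold change against the remaining cells, which gives the clinic some context for the genes they asked about.

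Fourth, I will extract TPSAB1, TPSB2, KIT, RET and the other requested kinases. For each volunteer, I will tabulate mean normalised expression and the fraction of mast cells with any counts. A gene without counts will be described as not detected, as in any sparse single-cell data.

Finally, I will draw a dot plot of those genes across all clusters so the clinic can see which are concentrated in mast cells. In both the plot and the table, I will report TPSAB1 and TPSB2 as tryptases and RET as the kinase, just as they are named.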